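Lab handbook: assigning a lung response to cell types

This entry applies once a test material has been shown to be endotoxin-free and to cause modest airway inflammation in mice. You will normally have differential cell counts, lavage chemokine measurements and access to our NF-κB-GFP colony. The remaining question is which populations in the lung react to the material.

People usually stain reporter lungs for GFP, but mild stimuli can leave all cell types negative while LPS controls stain heavily. Base your call on sorted-cell or purified-fraction qPCR instead.

1. Run a whole-lung time course, because transcripts can fade quickly. Include macrophages at 3 and 6 hours to catch early activity.
2. Prepare at least four independent replicates of material, vehicle and LPS groups, so that reproducibility can be judged.
3. Lavage, perfuse and digest with dispase. Remove CD45-positive cells and fibroblasts, then confirm type II identity with pro-surfactant protein C, since mixed fractions obscure the source.
4. Sort lavage macrophages or let them adhere for two hours, because neutrophils contribute Tnf and Il1b.
5. Quantify Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz against Actb and Hprt. Record 2^(−ΔCt) and vehicle-relative 2^(−ΔΔCt), since abundance alone is not induction.
6. Score a fraction as responding when several targets consistently increase. Never let blank staining overrule this, as the stain may simply be too insensitive.
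7. Compare with whole-lung and lavage results, because isolation can lose a responding population.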